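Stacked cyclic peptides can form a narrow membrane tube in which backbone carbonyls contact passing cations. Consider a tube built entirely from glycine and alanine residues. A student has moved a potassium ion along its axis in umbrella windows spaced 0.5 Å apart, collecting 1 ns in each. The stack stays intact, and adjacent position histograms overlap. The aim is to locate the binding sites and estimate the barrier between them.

Combine all the windows in one ordinary WHAM calculation, after discarding the equilibration period of each. Supply the actual window centers, temperature and spring constant, checking whether your programs define the bias with a factor of one half. The unbiased density gives W(z) = −kT ln P(z) + C. Its minima are the binding sites, and the rise from a minimum to the next maximum is the barrier.

Backbone coordination sometimes demands more work. If a coordinating residue has a side chain that switches rotamer only occasionally, short windows can trap different backbone geometries despite good positional overlap. One then needs a restrained map for each rotamer and torsional profiles at each occupancy. Here, however, glycine has no side chain, and alanine has only a methyl group whose three staggered orientations are equivalent. There are no distinct side-chain rotamers to separate.

Finish with the usual checks. Compare profiles from the two halves of the production data, estimate uncertainty by block averaging, and report the single profile with its error bars.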